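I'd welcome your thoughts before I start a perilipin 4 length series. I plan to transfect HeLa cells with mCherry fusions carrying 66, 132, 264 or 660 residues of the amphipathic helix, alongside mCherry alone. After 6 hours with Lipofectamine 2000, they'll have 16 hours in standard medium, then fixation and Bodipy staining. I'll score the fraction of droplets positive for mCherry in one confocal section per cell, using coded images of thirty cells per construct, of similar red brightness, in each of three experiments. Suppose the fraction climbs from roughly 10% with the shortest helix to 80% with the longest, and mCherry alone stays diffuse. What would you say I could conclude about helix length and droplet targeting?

The comparison depends on each construct facing similar droplets, and a protein that coats droplets could change their size or number. Larger droplets are easier to score as rings, so that error would not necessarily cancel. However, to turn 10% into 80%, it would have to transform most of the droplet population. After less than a day of expression without added fatty acid, I would expect a much smaller shift. Your Bodipy images let you check this by comparing counts and diameters with mCherry alone, and labelling within size classes.

Similar red brightness also matches the number of molecules, so the longest construct supplies ten times as much helix as the shortest. That is the appropriate comparison for targeting per molecule, although it does not separate the benefit of linking repeats from that of having more of them. The shared tag and diffuse control make mCherry itself an unlikely explanation.

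You could conclude that longer perilipin 4 helices target droplets more efficiently in HeLa cells at comparable expression, with labelling rising from roughly 10% to 80% between 66 and 660 residues. That fits many weak contacts adding up along the helix, though the percentages are not measurements of binding affinity.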